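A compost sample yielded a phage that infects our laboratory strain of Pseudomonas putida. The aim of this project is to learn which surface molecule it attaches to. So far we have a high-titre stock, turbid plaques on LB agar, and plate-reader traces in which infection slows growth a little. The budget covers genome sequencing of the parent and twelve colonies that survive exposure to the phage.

Sequencing will wait until the phage clears the parent. Cells displaying little receptor in LB could survive unmutated and outnumber true mutants.

1. Grow 10⁵ CFU/mL in LB and defined media for 24 hours, with and without one phage per cell.
2. Divide each infected optical density curve's area by its control's.
3. Choose a medium giving a low ratio and visible clearing.
4. Keep it from preculture through selection, restreaking and validation.

Evidence for this approach is narrow and mixed, so check that survivors resist reinfection while the parent still clears.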